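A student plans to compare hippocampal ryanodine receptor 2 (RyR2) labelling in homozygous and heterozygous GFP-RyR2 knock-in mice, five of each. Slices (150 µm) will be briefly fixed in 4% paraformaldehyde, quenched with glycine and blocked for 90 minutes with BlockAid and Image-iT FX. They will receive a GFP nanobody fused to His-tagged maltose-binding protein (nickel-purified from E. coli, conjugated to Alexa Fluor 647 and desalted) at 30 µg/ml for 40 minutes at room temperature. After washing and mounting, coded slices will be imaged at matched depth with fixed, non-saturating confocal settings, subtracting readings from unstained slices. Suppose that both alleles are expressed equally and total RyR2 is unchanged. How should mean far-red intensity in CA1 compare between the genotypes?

Homozygotes carry twice as much GFP under these assumptions, so I need to ask whether staining preserves that proportion. Nanobody labelling was largely worked out on thin, permeabilised cultured cells, where targets are accessible, probe is in excess and little other material can retain it. Does a brain slice share those properties?

Access is less assured. The fusion is roughly 55 to 60 kDa, no detergent is listed, and 40 minutes may not label the full 150 µm. However, sectioning opens cells and fixation makes membranes somewhat leaky, so I expect labelling near the surface. The probe is at roughly 0.5 µM, far above the usual nanomolar dissociation constant, so accessible GFP should be nearly saturated. Incomplete access that affects both genotypes equally cancels in the ratio. Only near the advancing edge of the stain, where probe supply limits binding, would I expect the difference to shrink much.

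I also wonder whether the new conjugate sticks to dense tissue, since subtracting unstained slices removes autofluorescence but leaves nonspecifically bound probe. Background equal to the heterozygote's specific signal would reduce the ratio to 1.5, whereas background at a tenth of it would give about 1.9. The smaller figure for background seems more plausible here. Maltose-binding protein is highly soluble, glycine quenches residual aldehydes, BlockAid limits protein adsorption, and Image-iT FX suppresses the charge-driven binding of dyes such as Alexa Fluor 647. RyR2 is also well expressed in CA1. A stained wild-type slice would measure the remainder, but I see no particular reason for it to dominate.

I expect mean far-red intensity in CA1 to be about twice as high in homozygotes as in heterozygotes, perhaps slightly less because of residual background, with the matched imaging depth chosen within the well-labelled outer layer.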